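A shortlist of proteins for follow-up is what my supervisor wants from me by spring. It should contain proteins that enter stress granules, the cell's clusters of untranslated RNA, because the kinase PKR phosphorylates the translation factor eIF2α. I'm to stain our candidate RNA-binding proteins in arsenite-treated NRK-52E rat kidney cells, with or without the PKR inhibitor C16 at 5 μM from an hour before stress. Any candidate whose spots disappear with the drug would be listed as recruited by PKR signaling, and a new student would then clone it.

The whole list rests on what disappearing spots mean. In NRK-52E cells, this dose of C16 prevents granules even though eIF2α phosphorylation is not reduced. Practically any granule protein would pass our filter, simply because there would be no granules to enter. The drug also brings the nuclear RNA-binding proteins HuR and TIA-1 out into the cytoplasm of these cells, so I can't assume it leaves my candidates' resting locations alone.

Before spending the antibodies, I'll do the following.

1. I'll treat cells with solvent, C16 alone, arsenite alone, or both, on the schedule intended for the candidates. Arsenite at 300 μM for 45 minutes will show that I can produce and detect granules.

2. I'll blot matched lysates for phosphorylated eIF2α relative to total. This is the decisive measurement, since the list's heading assumes that the drug turns this signal down.

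3. I'll score granules using endogenous YB-1, a marker that is mainly cytoplasmic to begin with.

4. I'll stain HuR and work out its mean nuclear brightness divided by its mean cytoplasmic brightness. If C16 lowers that number against the equivalent wells without it, HuR has moved.

I expect missing granules and a full-strength phosphorylation band. That would rule out crediting reduced eIF2α signaling, with or without a HuR shift. I'd then start by trying a lower concentration that still inhibits PKR, or depleting PKR genetically. Whether either gets around the trouble remains to be seen, so they would get the same measurements.

Should the band weaken along with the granules, I'd still need PKR depletion to reproduce that. Should granules form as usual, I'd carry on with standard controls and record any HuR movement as a side effect.

Meanwhile, the student can clone candidates that overlap with YB-1 spots in drug-free, arsenite-treated cells. I'll call those granule proteins, and leave PKR out of the heading until the genetic test supports it.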